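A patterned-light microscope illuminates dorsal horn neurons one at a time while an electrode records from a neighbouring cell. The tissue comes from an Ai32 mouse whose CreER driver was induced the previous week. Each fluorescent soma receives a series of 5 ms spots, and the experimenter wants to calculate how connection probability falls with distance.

Wait at least three weeks after induction, and verify spiking before mapping. A connection appears when its source fires. Current I charges a membrane of resistance R and time constant τ for time t, giving ΔV ≈ IR(1 − exp(−t/τ)). Taking 1 GΩ, 30 ms and 5 ms yields 0.15 mV per picoampere. Roughly 10 pA at one week therefore gives 1.5 mV, whereas 140 pA at three gives about 20 mV.

Those currents reflect one line, and spots may deliver different ones. Charging also cannot predict repeated firing, so test each population at 0.1, 2 and 10 Hz.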